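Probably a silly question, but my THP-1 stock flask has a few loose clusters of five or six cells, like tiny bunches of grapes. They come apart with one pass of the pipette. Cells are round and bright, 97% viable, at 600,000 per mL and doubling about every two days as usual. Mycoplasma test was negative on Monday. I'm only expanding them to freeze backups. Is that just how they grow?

Yes, that's just how they grow. Healthy THP-1s often form small, loose clusters, and with that viability and doubling time you can go ahead with your backups. They're at a good density to freeze now, if you have enough cells.

1. If you need more, dilute to about 300,000 per mL and keep them below a million, so they stay in log phase.
2. Spin at about 150 to 200 g for five minutes, then resuspend at 3 to 5 million per mL in cold 90% FBS with 10% DMSO. A 20 mL culture at your density gives three 1 mL vials of 4 million.
3. Put the vials promptly into a controlled-rate container at -80°C overnight, then move them to liquid nitrogen.
4. Thaw one test vial before retiring the flask. THP-1s are often sluggish for a week or so after thawing, and starting them at around 500,000 per mL in 20% FBS helps.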